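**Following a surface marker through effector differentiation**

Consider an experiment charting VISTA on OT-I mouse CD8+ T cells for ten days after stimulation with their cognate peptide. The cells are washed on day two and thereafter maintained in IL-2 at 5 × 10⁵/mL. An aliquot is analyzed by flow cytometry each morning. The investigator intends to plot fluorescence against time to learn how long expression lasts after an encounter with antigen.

This schedule can create a decline that looks like activation-induced downregulation. Activated cells can express VISTA beyond two weeks, but passage below approximately 3 × 10⁶/mL removes it from the surface within 24 hours.

At every passage, divide the live count by 3 × 10⁶ to obtain the maximum resuspension volume in milliliters. Culture in 96-well plates and refresh medium without increasing volume. Evidence for the exact cutoff is limited, so compare sparse and dense sister wells a day after splitting. A decline confined to sparse wells points to handling.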